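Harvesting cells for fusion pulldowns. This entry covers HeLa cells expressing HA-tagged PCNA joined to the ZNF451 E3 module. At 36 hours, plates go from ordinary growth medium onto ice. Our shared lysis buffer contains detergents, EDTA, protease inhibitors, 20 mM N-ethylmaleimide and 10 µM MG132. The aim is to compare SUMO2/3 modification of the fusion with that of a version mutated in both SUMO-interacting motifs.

1. Use the buffer as written. MG132 can lower module-driven modification in living cells, probably by draining free SUMO2/3. Here it arrives only at lysis, when N-ethylmaleimide stops conjugation, so SUMO supply no longer matters.
2. Immunoprecipitate HA and compare SUMO2/3-to-HA ratios, which corrects for recovery. Keep the double mutant, because single mutants can retain activity.
3. If you ever dose live cultures, check against vehicle first, because evidence for the decrease is limited and differs between labs.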